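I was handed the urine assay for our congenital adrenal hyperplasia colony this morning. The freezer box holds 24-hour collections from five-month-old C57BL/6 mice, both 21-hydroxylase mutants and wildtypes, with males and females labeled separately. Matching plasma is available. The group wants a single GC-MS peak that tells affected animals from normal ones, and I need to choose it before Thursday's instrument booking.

Human reasoning suggests pregnanediol, but mice hydroxylate their excess progesterone much further. I'll target tetrahydroprogesterone with three more hydroxyls, tentatively 6, 11 and 16, which marks both sexes. Tetrahydrocorticosterone can only back up my female results, since even wildtype males have none detectable.

I'll compare full scans within each sex, keeping unnamed peaks and looking for the calculated methyloxime-trimethylsilyl ions at m/z 683, 652 and 562. Tetrahydrocortisol shares those, so I need the entire spectrum and retention index. The evidence is narrow, so I'll verify against fresh genotyped mice and plasma progesterone.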